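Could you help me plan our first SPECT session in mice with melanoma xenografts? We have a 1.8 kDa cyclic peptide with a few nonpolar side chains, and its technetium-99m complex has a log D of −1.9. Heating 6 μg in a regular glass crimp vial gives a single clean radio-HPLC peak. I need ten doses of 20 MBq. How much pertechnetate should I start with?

Most people would total the doses and add a margin for decay and handling. However, untreated glass can keep over four fifths of so little peptide, even a hydrophilic one with a clean chromatogram.

Use silanized vials and compare 6, 15 and 30 μg against your current preparation. Evidence is limited, so assay each liquid and emptied vial. Recovery is decay-corrected withdrawn activity over starting activity. Then start with 200 MBq / (recovery × purity × decay factor).

Check the chosen mass by biodistribution. Modest carrier may even raise tumor uptake, although excess competes.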